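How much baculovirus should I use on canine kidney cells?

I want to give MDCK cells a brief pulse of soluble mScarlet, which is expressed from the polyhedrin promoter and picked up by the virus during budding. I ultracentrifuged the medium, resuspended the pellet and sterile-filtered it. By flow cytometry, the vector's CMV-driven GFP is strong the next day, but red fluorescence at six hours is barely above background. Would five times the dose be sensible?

Fix the preparation before raising the dose. Filtering a resuspended pellet can remove much of its ability to deliver free protein, yet leave gene transfer almost intact. Strong GFP therefore tells you little about mScarlet. The filter probably damages the loose envelope and lets the contents escape, although that explanation is unproven.

Make a new batch in this order:

1. Clear the medium for 10 minutes at 4,000 × g.
2. Filter it through 0.45 µm PVDF while it is still dilute.
3. Spin it in sterile tubes for 90 minutes at 80,000 × g.
4. Gently take up the pellet in ice-cold sterile PBS, using 1 mL per 35 mL of medium.
5. Dispense it aseptically with no second filtration, and culture a little to check for contamination.

To test the diagnosis, filter one spare aliquot. Apply it alongside unfiltered virus at matching transducing units per cell, below saturation. Weaker red at six hours with similar green at 24 hours shows that the filter is costing you cargo.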